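**Preparing catalysts by ligand exchange**

Sonication is meant to break bacteria open and release machinery that can make protein in a tube. At about twice the best energy, however, the extract becomes less active, possibly because interfering debris comes out too.

Subtractive hybridization enriches sequences that distinguish two samples through two rounds of strand pairing. A longer first round improves enrichment, but consumes the single strands needed for the second, and may leave no usable library.

The mechanisms differ, but each step can be pushed until it harms the final product.

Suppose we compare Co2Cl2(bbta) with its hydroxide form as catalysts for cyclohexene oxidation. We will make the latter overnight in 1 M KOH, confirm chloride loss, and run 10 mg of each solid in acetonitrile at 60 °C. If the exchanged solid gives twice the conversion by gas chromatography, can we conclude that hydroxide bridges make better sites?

Base strength here corresponds to sonication energy or pairing time, and it has been set high with no gentler comparison. KOH can give significant Co(OH)2 along with the framework, probably by extracting cobalt. Any activity of that second solid would be wrongly credited to the bridges. Extra incubation helps the extract, and added polymer restarts strand pairing, but no such rescue is established here, so prevent the damage with a weak base.

1. Soak the desolvated chloride in 1 M aqueous ammonia, 1 mL per mg, for 24 hours at room temperature.
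2. Filter and repeat twice with fresh solution, then wash for three days, changing the water daily.
3. Measure residual chlorine.
4. Because other labs' findings on KOH are mixed, compare both preparations by diffraction for Co(OH)2 before interpreting their activity.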